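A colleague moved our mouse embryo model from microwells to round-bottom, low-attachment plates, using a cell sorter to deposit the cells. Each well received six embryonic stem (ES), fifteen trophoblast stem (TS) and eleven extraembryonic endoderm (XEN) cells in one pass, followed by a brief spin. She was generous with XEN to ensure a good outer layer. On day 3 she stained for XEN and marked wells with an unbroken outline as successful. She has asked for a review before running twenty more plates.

The plates should wait until she has checked what those outlines contain. The sorter controls cell counts, but XEN and TS still compete for the ES surface, and XEN binds it more strongly. Eleven XEN cells may wrap ES alone and leave TS outside. With about five, the same cells leave a gap where TS can attach, and XEN later spreads over both. I recommend the following.

1. Confirm the adhesion ranking in her lines. Pair unlike cells for an hour and compare contact angles, taking larger angles to suggest stronger adhesion. The expected order is XEN–ES, then ES–TS, then XEN–TS.
2. If the required ES–TS contact is weaker than XEN–ES, treat early XEN scarcity as a requirement of the design.
3. Keep six ES and fifteen TS cells, and program separate rows with four, five, seven, nine and eleven XEN cells. This titration matters most. Check actual counts after deposition.
4. Fix replicate wells on days 1 and 3 and stain for every lineage. On day 1, XEN covering only part of ES is a normal intermediate, while fully enclosed ES signals too much XEN. Extending culture is unlikely to rescue those wells, because the cells lose mobility and sorting is mostly over in 24 hours.
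5. Call a well successful only when one ES compartment directly touches one TS compartment and XEN surrounds both. Use a dose that achieves this by day 3.
6. Tally split ES or TS compartments separately, as they are linked to variable cadherin expression. Wild-type cells give only about 15% correct structures in microwells, so many failures may remain.

She should titrate again if she changes ES number or cell size, staggers the additions or uses induced endoderm. Support for the dose effect is limited to representative images and varies between labs, so her own rows must establish whether it holds in these plates.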